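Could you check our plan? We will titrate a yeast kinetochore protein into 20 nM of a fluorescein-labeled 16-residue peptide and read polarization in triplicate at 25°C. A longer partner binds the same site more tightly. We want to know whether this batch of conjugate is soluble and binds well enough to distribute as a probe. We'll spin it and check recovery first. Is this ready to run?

Yes. Putting dye on a short binder does invite caution, because attachments can change a molecule's contacts. A bulky tag on the adenosine A2A receptor's inner tail, for instance, weakens signaling, probably by hindering its G protein.

A dye can likewise leave a peptide insoluble, and someone studying the native interaction might then label the tighter partner instead. But that error requires the conjugate to represent something else. You are asking about the conjugate itself, so any damage from the dye belongs in your answer.

Check recovery, run the titration, fit the Kd if binding is measurable, and report the results for that batch.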